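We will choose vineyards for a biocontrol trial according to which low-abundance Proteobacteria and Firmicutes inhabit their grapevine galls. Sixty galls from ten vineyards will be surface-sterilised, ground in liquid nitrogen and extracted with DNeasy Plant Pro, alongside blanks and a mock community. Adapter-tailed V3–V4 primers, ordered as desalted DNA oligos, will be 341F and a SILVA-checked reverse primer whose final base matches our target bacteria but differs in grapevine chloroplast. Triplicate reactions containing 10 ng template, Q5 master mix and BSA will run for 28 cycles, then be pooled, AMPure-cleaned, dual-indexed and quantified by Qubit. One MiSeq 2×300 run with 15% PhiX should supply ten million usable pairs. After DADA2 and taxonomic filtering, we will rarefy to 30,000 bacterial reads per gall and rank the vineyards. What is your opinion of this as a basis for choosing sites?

Ground gall tissue will yield mostly grapevine DNA, so I first ask how many reads must be bacterial. Ten million pairs across sixty galls gives roughly 165,000 each, before allowing for controls. Rarefying to 30,000 therefore requires about a fifth to be bacterial, which makes chloroplast exclusion essential.

That exclusion rests on one mismatch at the reverse primer's 3′ end. Such a mismatch can stall a polymerase without proofreading, but Q5 has a 3′ to 5′ exonuclease that removes mismatched terminal bases. Ordinary desalted oligos have no protection against it. I would expect Q5 to trim away the discriminating base and amplify chloroplast efficiently, although results differ between labs on whether proofreading undoes the exclusion. The SILVA check cannot predict this, and neither the blanks nor a bacterial mock community would reveal it, since they lack grapevine DNA.

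Could filtering rescue the run? It would remove chloroplast sequences without recovering the capacity spent on them. If host reads reached 90 to 99%, as a rough illustration, each gall would retain about 1,700 to 17,000 bacterial reads. Many galls would be discarded, while lowering the threshold would lose the rare taxa of interest. The ranking could then reflect bacterial load more than community membership.

Other risks worry me less. Reagent contaminants can resemble rare inhabitants, but the blanks address that. Firmicutes can resist lysis, though grinding followed by the kit's bead beating should be reasonably effective. The read length and PhiX are adequate. Mitochondrial amplification remains possible, and can be measured alongside chloroplast carryover.

I think the risk of host reads undermining site selection is high, and I am confident about the mechanism, though less sure of its size. I would make two changes. First, order the reverse primer with phosphorothioate bonds at its last three or so 3′ linkages to resist trimming. Second, sequence a few real gall extracts with it before committing all sixty, proceeding only if the bacterial share comfortably exceeds a fifth, because even a protected mismatch can leak.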